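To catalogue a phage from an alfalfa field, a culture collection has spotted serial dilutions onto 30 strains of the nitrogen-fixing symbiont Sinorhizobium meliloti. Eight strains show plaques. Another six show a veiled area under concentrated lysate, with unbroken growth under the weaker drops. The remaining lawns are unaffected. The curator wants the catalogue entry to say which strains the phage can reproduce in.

Measure titre change in liquid culture before classifying the six veiled strains. The reason is that plaques require both progeny and sufficient spread before the lawn matures. Their absence cannot tell you which requirement failed, and the veil cannot either, since concentrated lysate can damage a lawn without productive infection.

In shaken broth, spread through agar no longer matters. Final free phage equals input plus release minus losses, so R = log10(final titre / starting titre) can truly exceed zero only if phage is produced.

A small input makes production visible, so infect exponential-phase cells at about 0.1 phage per cell. Sample immediately and after 24 hours at 30 °C, remove cells, and titrate on the propagation strain. Include that strain as a positive control, phage alone to measure drift, and uninfected bacteria to detect resident phages.

If R exceeds titration error and drift in two independent experiments with duplicates, catalogue a host that amplifies in broth without plaques. Because losses can mask production, describe the others as showing no detectable amplification under these conditions.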